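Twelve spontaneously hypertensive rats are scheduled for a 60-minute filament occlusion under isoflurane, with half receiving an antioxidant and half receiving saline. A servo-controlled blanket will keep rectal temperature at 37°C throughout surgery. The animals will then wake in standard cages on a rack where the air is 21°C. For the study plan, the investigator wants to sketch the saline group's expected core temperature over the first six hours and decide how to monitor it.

The curve can be derived from the animal's heat balance.

1. Write C × dT/dt = M + P − k(T − Ta). Here C is heat capacity, T is core temperature, M is metabolic heat production, P is heat from the blanket, k is thermal conductance and Ta is air temperature.
2. Isoflurane lowers M and raises k by dilating skin vessels. The controller supplies enough P to compensate, so a steady 37°C during surgery hides the deficit.
3. In the cage, P becomes zero while T − Ta is 16°C. The anesthetic clears quickly, but thermoregulation can remain impaired. Heat loss exceeds production, so a flat line at 37°C is the wrong prediction, even with saline.
4. Cooling stops when recovering heat production catches up with loss. The equation gives the shape, and the rough size comes from experience. Expect a fall of 2–3°C, to around 34.5°C about 45 minutes after waking, followed by a gradual return over a few hours.
5. Add no fever by default. It can arise when ischemia reaches the hypothalamus, which depends on the filament and occlusion time, but this strain can stay around 37–38°C even with warming.
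6. Draw the group mean slightly shallower, because individual minima fall at different times.
7. Since the trough is early, rectal checks starting at two hours can miss it. Use implanted loggers sampling every five minutes, and record cage-side air temperature.
8. To prevent the dip, replace the missing heat by placing cages half over a 37°C mat for about six hours. Log through 24 hours and extend warming if needed.
9. Compare individual minima, their timing and time below 36°C. Check absolute values too, because both groups may be cold, and cooling protects the brain.

The dip's size is borrowed from rats without stroke, so pilot sham and stroke animals to check it.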